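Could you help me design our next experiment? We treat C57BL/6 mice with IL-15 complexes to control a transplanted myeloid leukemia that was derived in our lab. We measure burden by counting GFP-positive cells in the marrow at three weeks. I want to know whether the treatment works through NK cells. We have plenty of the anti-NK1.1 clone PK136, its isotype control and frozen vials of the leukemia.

Most people would inject PK136, confirm that NK cells are gone and see whether treatment still works. That assumes the antibody touches only the host. Tumors can carry markers of other lineages, and if yours carries NK1.1, the antibody could clear leukemia cells while removing their killers. NK cells would then seem unnecessary despite flawless isotype controls. I don't know whether your line does this, so work in this order.

1. Thaw the challenge stock and stain it with PK136 before assigning any mice. Use Fc blocking, which matters especially on myeloid cells, along with a viability dye, the isotype and C57BL/6 splenocytes as the positive control. Also examine leukemia from untreated marrow, gating on GFP to exclude host lymphocytes, because the marker might appear only in vivo.

2. Compare PK136 with isotype in leukemic mice receiving no IL-15. A lower burden signals an effect independent of treatment. If it persists in hosts lacking NK and T cells, direct action becomes more likely.

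3. If the leukemia is positive, keep susceptible cells away from the antibody. You could knock out NK1.1 in the line, then verify that growth and the IL-15 response survive while the direct antibody effect disappears. Alternatively, use NK-deficient hosts with or without transferred, negatively selected NK cells, bearing in mind their other immune differences. Either route needs validation. Merely dosing earlier is unreliable because antibody lingers.

4. If it is negative, run IL-15 or vehicle crossed with PK136 or isotype, adjusting doses to measured depletion.

5. For each antibody condition, subtract mean log burden with IL-15 from mean log burden with vehicle. The isotype difference minus the PK136 difference estimates the contribution of NK1.1-positive cells, which include some T cells. Depleted vehicle mice must have burdens well above detection. This calculation cannot rescue an experiment with direct killing.

If the benefit holds or grows while direct action remains possible, report the NK contribution as unresolved.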